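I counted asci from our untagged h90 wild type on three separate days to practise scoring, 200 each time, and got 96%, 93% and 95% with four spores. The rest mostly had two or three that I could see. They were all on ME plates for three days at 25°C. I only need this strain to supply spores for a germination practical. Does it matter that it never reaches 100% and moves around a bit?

No, it doesn't matter. About 95% four-spored asci is normal for a healthy wild type, and your strain is fine for the practical.

With 200 asci per count, sampling alone gives a margin of about three percentage points either way, so 96%, 93% and 95% agree as well as you could expect. Counts rarely reach 100% because one spore can hide behind another, some asci are still maturing, and a few really do make fewer spores.

Keep using ME for three days at 25°C. To get free spores, suspend a loopful in 1 ml of water with about 0.5% Glusulase and leave it overnight at 25 to 30°C, which digests the ascus walls and kills vegetative cells. Check under the microscope, wash two or three times in sterile water, and store at 4°C, where the spores will keep for weeks to months.

Try a small batch on YES at 30°C beforehand to fit the timing to your class. Expect swelling and outgrowth over roughly five to ten hours, so for a short session, start cultures at staggered times to let students see each stage. If they are counting colonies, plate 200 to 300 spores each and allow three to four days.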